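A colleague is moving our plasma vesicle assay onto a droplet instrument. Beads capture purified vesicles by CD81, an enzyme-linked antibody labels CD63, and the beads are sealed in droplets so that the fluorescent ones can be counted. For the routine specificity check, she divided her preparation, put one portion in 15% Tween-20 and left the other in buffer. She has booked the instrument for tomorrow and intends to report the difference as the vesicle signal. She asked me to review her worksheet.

The control needs replacing before she runs it. A droplet lights up for any captured object bearing both proteins, whether whole or broken. Tween-20 probably divides a vesicle into several pieces that still qualify, so her intended negative could read two to three times higher than the untreated portion. The subtraction would then make a working assay look faulty.

Signal disappears only when pieces rarely hold both markers. Extended sonication is the better-supported way to get there, and a short burst should not be trusted. I recommended these steps.

1. Divide one preparation into matched aliquots, with no detergent added.
2. Leave one untreated and sonicate another for about 20 minutes, keeping it cool to protect the proteins.
3. On this first attempt, also sample at 5, 10 and 30 minutes, because sonicators vary.
4. Run equal vesicle inputs with a blank, and convert the counts to average enzymes per bead.
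5. Calculate the remaining fraction as (treated − blank)/(untreated − blank). Adopt the shortest time at which it levels off near zero.
6. If possible, assay CD81 and CD63 individually. Both should remain detectable, or the loss may reflect damaged epitopes.

She could still use Tween-20 to gain sensitivity. For that, she should titrate from 0 to 15%, with the untreated sample below about one-fifth of the upper quantification limit. Treated material should be run at matched input and at a further three- to fourfold dilution. Detergent-matched blanks and recombinant protein curves will reveal effects on the chemistry, and vesicle calibrators must receive the same treatment as samples.

The evidence is narrow, and fragmentation is an inference, so she should confirm both responses on her instrument. Stronger detergents such as Triton X-100 would need their own test.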